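A sample whose chemistry hasn't been halted keeps changing, and I end up measuring whatever survives. Two things I read today make the point.

Broad metabolite profiling can show the cofactor NADP rising in treated cells when it really falls. Its forms probably decay and interconvert during extraction and storage, and identical handling doesn't guarantee equal losses between groups.

Likewise, warming worms in detergent and protease to open them can fragment their RNA while leaving its quantity unchanged. Nucleases probably keep working during the slow lysis. In both cases, the preparation gives reactions time to run.

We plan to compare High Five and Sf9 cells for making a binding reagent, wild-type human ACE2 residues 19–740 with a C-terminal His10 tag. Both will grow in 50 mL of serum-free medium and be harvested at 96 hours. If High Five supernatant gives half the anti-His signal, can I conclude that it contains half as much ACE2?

Those 96 hours are my slow lysis, and ACE2, a carboxypeptidase, is my nuclease. Like the RNA, it could be plentiful but damaged. As with NADP, losses could differ between groups, so I might reject the better secretor. I can't simply work faster, because the cells need time to make protein.

In Sf9 cells, this ectodomain probably chews off its own tag, and purifies poorly on nickel despite normal secretion. I don't know the loss in High Five, so I'll blot both supernatants with anti-ACE2 as well as anti-His. As activity is unnecessary, I'll then compare hosts using T371W, which obstructs the substrate pocket. I'll omit EDTA, which also saves the tag but gives 1 mg/L or less in Sf9, against about 10 mg/L for the mutant.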